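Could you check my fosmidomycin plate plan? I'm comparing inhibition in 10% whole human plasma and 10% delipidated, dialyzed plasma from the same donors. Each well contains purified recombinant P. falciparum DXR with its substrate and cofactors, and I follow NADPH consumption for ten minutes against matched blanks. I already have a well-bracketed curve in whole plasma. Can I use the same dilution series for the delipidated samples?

Reusing the series is the usual approach, and it can mislead with living parasites. They salvage plasma lipid, probably geranylgeraniol, so delipidation cuts their IC50 roughly threefold, although neither that treatment nor lipid-rich albumin medium abolishes salvage. Your wells, however, contain purified enzyme. Salvage bypasses the blocked pathway inside a cell and does nothing to relieve inhibition of DXR itself. Fosmidomycin also barely binds plasma proteins. Keep your dilutions, normalize initial rates to each matrix's drug-free control, and fit and compare the curves as usual.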